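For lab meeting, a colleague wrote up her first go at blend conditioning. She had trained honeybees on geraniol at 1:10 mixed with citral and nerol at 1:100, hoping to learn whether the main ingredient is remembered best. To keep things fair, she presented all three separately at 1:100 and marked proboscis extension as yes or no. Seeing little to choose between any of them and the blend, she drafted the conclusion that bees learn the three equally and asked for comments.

The conclusion is premature. Matching concentrations was sensible, but 1:100 may be strong enough to draw extension from a faint memory, and a yes/no score cannot register anything beyond "yes". Repeat the experiment with all three odorants also at 1:1000, a tenth of the lowest training concentration, and present that level first. Use other bees to confirm that each is learnable and distinguishable there. If geraniol was learnt best, it should stay near the blend while citral and nerol fall away. Should all remain high, try a weaker level.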